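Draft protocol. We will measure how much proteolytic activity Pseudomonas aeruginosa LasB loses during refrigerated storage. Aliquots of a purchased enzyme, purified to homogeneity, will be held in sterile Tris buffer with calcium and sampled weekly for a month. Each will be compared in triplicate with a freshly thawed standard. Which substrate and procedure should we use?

Comments. Inferring one enzyme's decline from total digestion can fail when something else continues the work. In culture filtrates, hide powder can miss the protease loss of lasR mutants, perhaps because unrelated proteases keep attacking it. Such masking requires a second enzyme, and these tubes contain only LasB. All digestion above the blank is therefore its own, and ordinary hide powder azure will serve.

1. Dilute the standard to find the range in which dye release follows enzyme amount.
2. Shake samples, standards and buffer blanks with equal masses of powder at 37°C for a fixed time.
3. Centrifuge, read A595, and report activity relative to the standard.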